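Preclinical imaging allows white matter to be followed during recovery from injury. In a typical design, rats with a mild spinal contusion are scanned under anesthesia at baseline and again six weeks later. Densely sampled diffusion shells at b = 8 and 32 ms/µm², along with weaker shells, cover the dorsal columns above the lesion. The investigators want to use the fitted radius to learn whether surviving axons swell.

A larger fitted radius need not indicate swelling, because injury also changes glia. Precise repeat measurements cannot separate these explanations, but the cylinder model can be tested against itself.

From Rician-likelihood harmonic fits through order six, take the normalized order-zero norm (spherical mean, SM) and order-two norm (spherical variance, SV). Average over well-aligned tissue to an SNR near 100, and estimate parallel diffusivity D∥ from the weaker shells. Each of y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3) then gives a radius through r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). The factor κ = 7γ²G²δ/(48D₀) combines the gyromagnetic ratio, gradient amplitude, pulse duration, and intrinsic diffusivity. Short preclinical pulses must still satisfy δ ≫ r²/D₀, and extracellular signal must be negligible.

Compare the radii at each visit, since one axonal compartment requires equality. Although somas vanish from SV, glial processes can push both values upward, with SM usually rising faster. If noise simulations, dispersion, and plausible diffusivities cannot explain a separation, report two effective MR radii. A glial cause remains uncertain and should be examined histologically.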